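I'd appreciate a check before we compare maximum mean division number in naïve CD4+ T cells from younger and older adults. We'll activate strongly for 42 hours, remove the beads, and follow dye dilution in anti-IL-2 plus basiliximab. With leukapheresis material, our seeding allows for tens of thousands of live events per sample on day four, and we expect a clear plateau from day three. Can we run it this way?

Late division estimates depend on having enough surviving cells, and IL-2 blockade reduces survival. When that leaves counts too thin, adding 31.6 U/mL IL-2 with the blockers retains more cells without detectably extending division. Tens of thousands of live events are ample, so you don't need the addition.

Divide each generation's absolute live count by 2^i, where i is its division number, to get C_i. Plot Σ(i × C_i)/ΣC_i daily for each donor and compare the plateaus between age groups. Run it with blockers alone, as planned.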